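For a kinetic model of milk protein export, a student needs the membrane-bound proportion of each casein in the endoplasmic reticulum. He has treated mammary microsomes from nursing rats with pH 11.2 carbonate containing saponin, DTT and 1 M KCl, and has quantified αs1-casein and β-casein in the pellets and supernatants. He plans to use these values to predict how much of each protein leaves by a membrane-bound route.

Question 1. Can his pellet values go into the model?

They cannot, because even this harsh mixture leaves luminal protein in casein-rich organelles. The residue is small, but it could create a fictitious membrane route for β-casein. Flotation would not fix this, since some residue floats.

Question 2. How should he obtain better inputs?

He should permeabilise fresh microsomes with 0.1% saponin in a micelle-dissociating buffer containing 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20 and protease inhibitors. After 30 minutes at 4°C, he pellets them for an hour at 110,000 g, washes in 10 mM HEPES pH 7.4 and pellets again. The bound proportion is the pellet signal divided by the total recovered signal, corrected for loading. Roughly a sixth to a fifth of αs1-casein should remain, with essentially no β-casein.

Question 3. What must he check before fitting?

The gain over carbonate is not well quantified, so he should confirm that protein disulfide isomerase is released, using unpermeabilised microsomes as a reference, and that retained αs1-casein floats with calnexin.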